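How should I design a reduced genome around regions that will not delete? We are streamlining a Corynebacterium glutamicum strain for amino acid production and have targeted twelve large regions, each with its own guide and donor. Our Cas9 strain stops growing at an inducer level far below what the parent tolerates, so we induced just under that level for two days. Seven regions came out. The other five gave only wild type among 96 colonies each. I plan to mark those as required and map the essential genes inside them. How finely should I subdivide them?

Hold off on subdividing, because you have not shown that those regions are required. Zero in 96 only puts the deletion frequency below roughly 3% under that induction. A dispensable region with a weak guide and too little Cas9 could look exactly the same.

You probably have room to induce much harder. The concentration that blocks sustained growth can be exceeded severalfold if the cells are soon allowed to recover.

Grow the five strains with selection but no inducer. Wash them, then give them one generation at around five times the arresting concentration, within the parent's tolerance. Leave out any antibiotic whose marker is removed by repair. Spread on inducer-free plates and screen about 300 colonies each, enough to find a 1% event 95% of the time. Verify hits by PCR from beyond the arms and by sequencing.

This approach has not been widely tested, so record survival and editing at a few doses, including zero and your old one. Any region you delete is dispensable on that medium. For those that remain, try another guide and check the donor before mapping essential genes.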